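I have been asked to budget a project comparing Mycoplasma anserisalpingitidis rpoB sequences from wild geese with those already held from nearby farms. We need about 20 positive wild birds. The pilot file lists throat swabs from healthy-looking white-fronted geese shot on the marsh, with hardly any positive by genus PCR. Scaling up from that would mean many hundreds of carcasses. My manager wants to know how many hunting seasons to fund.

The pilot swabs all came from throats, which makes their yield the wrong basis for a budget. This organism is associated with the cloaca and reproductive tract, and that holds beyond farms and sick flocks. Cloacal sampling could plausibly find ten times as many carriers.

Birds needed equals 20 divided by the product of the genus-positive fraction and the share of those carrying our species. Cautiously assuming a half for each gives 80 birds, plus spares for failed sequencing. Those assumptions rest on sparse evidence, so I will swab both sites on the first carcasses, compare the birds positive at only one, and recalculate.

I will cost sterile synthetic swabs, turned against the wall 1–2 cm into the vent, with preservative, cool transport and same-day freezing at −20 °C. Laboratory costs cover genus 16S PCR with an inhibition control, species PCRs, rpoB sequencing, and 16S sequencing of unmatched positives. I will provisionally request one season, and warn that matching farm sequences would not prove transmission.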